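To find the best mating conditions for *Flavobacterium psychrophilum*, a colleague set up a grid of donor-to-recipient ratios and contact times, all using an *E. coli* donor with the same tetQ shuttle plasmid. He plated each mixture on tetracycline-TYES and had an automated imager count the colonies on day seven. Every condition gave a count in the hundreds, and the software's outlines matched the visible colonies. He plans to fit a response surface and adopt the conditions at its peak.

He should fix the selection before optimizing anything. An imager counts a recipient that has escaped tetracycline just as it counts a transconjugant, and such escapes can reach hundreds per plate after six or seven days with no plasmid present. His peak might merely reflect how many recipients each mixture delivered to the agar. Since every condition included the plasmid, the grid cannot reveal this.

I recommend rebuilding the vector with the gentamicin marker aac(6′)-aph(2″) substituted for the tetQ coding region, leaving the expression signals intact. He should try one condition on 10 µg/mL gentamicin beside an otherwise identical mating whose donor has no plasmid, imaging both every day. He should expect colonies at roughly three to four days and none in the control. This check matters because the marker has not been widely compared across strains.

He can then repeat the grid with matched controls, restreak a random sample of colonies and verify them by plasmid extraction. The response to model is (colonies × fraction confirmed) / (fraction plated × total viable recipients).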